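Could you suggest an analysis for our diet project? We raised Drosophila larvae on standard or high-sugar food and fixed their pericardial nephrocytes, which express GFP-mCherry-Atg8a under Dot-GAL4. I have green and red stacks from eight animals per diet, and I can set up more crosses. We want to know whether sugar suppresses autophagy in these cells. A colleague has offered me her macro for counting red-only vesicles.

Hold off on the macro. In the related garland nephrocytes, the reporter is apparently digested so fast that large autophagosomes cannot be scored and mCherry is unreliable. Active cells fade while blocked cells accumulate fluorescence, so a counter could mistake suppression for induction. I would plan around whole-cell GFP.

First, establish the direction of the response, because findings vary among laboratories and pericardial cells may behave differently. Cross in neutral, Tor and Atg5 RNAi, matching temperature and UAS transgene number. Proceed only if Tor knockdown lowers GFP and Atg5 knockdown raises it.

Next, image both diets at settings that accommodate those extremes. Trace each cell at a consistent depth and record its mean green intensity minus background, without thresholding. Average within each larva, then divide by the mean of the standard-food larvae. Compare diets with animals as replicates. A ratio above one suggests suppression, while a ratio below one suggests increased autophagy.

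Finally, since diet can alter cell size and protein production, run a plain GFP control and verify any important difference by electron microscopy.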